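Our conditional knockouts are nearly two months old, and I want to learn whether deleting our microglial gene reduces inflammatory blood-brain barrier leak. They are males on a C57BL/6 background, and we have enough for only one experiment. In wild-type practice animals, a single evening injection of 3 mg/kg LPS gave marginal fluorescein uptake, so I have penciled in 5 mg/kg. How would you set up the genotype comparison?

Change the challenge first. Your 3 mg/kg dose leaves almost no leak for the deletion to reduce, and 5 mg/kg risks killing scarce mice. Two smaller doses are more likely to give uniform leak while sparing them. Inject 2 mg/kg intraperitoneally one hour after lights-off on Monday and Tuesday, then measure fluorescein uptake at that hour on Wednesday. Reports from different labs disagree, so rehearse this in spare wild types, confirming leak and survival. Then compare knockouts and control littermates, each with LPS or vehicle, and test the genotype-by-treatment interaction.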